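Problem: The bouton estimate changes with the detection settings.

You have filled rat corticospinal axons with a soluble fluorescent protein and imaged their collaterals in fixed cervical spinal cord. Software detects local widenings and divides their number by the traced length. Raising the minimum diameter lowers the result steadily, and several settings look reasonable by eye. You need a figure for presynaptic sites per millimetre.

Cause: The software measures shape. Loose settings admit widenings without synapses, strict ones discard real boutons, and all miss synapses where the axon stays thin. Bigger swellings tend to be better candidates, but there may be no diameter that separates the classes.

Remedy: Settle on one rule and measure its errors in both directions.

1. Count the widenings, N, over length L. Call N/L the raw varicosity density.
2. Take confocal stacks that include labelled blood vessels. Collect volume electron microscopy (EM) from that tissue, covering at least 40–50 µm on every side.
3. Align the datasets with an affine transform fitted to vessel branch points.
4. Place a 5 µm box where a labelled axon should lie. Follow every EM axon through it, rejecting those that depart more than 5 µm from the fluorescent path. About 40 µm usually leaves one candidate, though bundled fibres will probably take longer.
5. Verify its identity from independently marked swelling positions, and use these to locate its neighbours. Correct any optical tracing mistakes that EM exposes.
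6. Inspect each detected widening for synaptic specializations. The fraction that have them is p.
7. Inspect the shafts in between. Detected presynaptic sites divided by all presynaptic sites is s.
8. Report p × N / (s × L), propagating the uncertainty in p and s and resampling axons or rats.

If EM is unavailable: Give the raw density, plus a labelled sensitivity range. Multiply by your lowest assumed p over your highest s for the bottom, and your highest p over your lowest s for the top. List those assumptions, and do not count on the errors offsetting each other.

Caution: In mouse cortex, non-synaptic swellings can make up over a third of a count or under a tenth. Whether pathway or procedure drives this disagreement is unresolved, so only a check on your spinal material will show what applies.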